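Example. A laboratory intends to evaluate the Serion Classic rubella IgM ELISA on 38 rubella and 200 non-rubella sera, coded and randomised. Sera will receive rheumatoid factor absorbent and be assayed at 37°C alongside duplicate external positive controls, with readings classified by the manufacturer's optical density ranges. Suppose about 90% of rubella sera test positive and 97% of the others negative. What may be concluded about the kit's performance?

I make that about 34 of 38 rubella sera detected and 194 of 200 others correctly negative.

I wonder whether calculating antibody activity by formula or software, instead of using the optical density ranges, would change the classifications. These approaches rest on the same readings and the kit's calibration, so they should disagree only very near a cutoff. One reclassified serum would move sensitivity by about 2.6 points or specificity by 0.5. Several would have to shift in the same direction to alter my assessment, which seems unlikely, and the laboratory is using one manufacturer-specified method throughout.

Rheumatoid factor could give false IgM positives, but the absorbent addresses that, and any remaining interference is already counted in the specificity. Sera taken in the first few days of rash may lack detectable IgM, so I would report collection timing to show where the sensitivity applies.

I would conclude that the kit, used as directed on this panel, has good sensitivity of about 90% (95% interval roughly 76–96%) and high specificity of about 97% (roughly 94–99%). It is a useful diagnostic test, although an early negative warrants repeat sampling and positives need confirmation where rubella is rare.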